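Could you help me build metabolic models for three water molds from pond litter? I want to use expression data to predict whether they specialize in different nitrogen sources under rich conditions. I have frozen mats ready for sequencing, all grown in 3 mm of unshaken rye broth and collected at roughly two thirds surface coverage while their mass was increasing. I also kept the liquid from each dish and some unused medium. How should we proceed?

Models built straight from these mats could present different starvation responses as nitrogen specialization. Half the free amino acids can vanish by 20% coverage, and mass still increases after exhaustion.

Before sequencing, filter your saved liquids, precipitate protein, and quantify free amino acids. Divide each concentration by that of the unused medium. Use only cultures retaining about half or more, at similar levels across species, treating that cutoff as provisional. Yours will probably fail, so plan to regrow, starting near 20% coverage, assaying each dish and pooling acceptable mats. Fit the models to those samples.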